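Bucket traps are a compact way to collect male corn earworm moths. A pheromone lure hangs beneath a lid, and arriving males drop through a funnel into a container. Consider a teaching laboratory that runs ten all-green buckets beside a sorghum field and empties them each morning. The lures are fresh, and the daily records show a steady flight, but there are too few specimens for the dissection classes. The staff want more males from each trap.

Change the trap's appearance first. Pheromone draws males in, but they also seem to use brightness against foliage to find the trap, even at night. A green bucket offers little contrast, however good its lure.

Use buckets with a green lid, yellow funnel and white container, which can catch roughly two to four times as many males. Hang them clear of leaves and keep them clean. Brightness probably matters more than hue, so both yellow and white serve well. The same principle applies to gray wire cone traps, whose cone and collector should be wrapped in white cheesecloth.

Gains vary, so measure yours. Place both bucket types in several blocks with identical lures, and rotate them nightly through every position. Divide each catch by its block's total for that night, then compare these shares alongside the raw counts. Include white nylon cones if you are considering them, since their ranking against green buckets is unsettled. An advantage measured among neighboring traps may differ when a trap stands alone.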